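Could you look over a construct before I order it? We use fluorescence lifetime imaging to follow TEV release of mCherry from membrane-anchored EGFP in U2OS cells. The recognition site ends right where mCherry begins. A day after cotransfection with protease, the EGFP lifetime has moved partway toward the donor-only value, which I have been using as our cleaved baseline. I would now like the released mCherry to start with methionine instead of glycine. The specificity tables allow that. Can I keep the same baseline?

Your baseline probably includes a lot of intact substrate. Full release should bring the lifetime close to the donor-only value, and a site against folded mCherry can remain mostly uncut overnight. Methionine could then nearly abolish cleavage, whatever the in vitro tables allow. Here is my plan.

1. Order a version that keeps the glycine and adds a charged spacer of roughly ten residues, such as FLAG, between the site and mCherry. This change matters most.
2. For each cell, calculate E = 1 − τ(reporter)/τ(donor alone), using amplitude-weighted lifetimes. Divide by E without protease to obtain R, approximately the uncut fraction.
3. Titrate protease with your present construct. A continuing decline in R shows that your baseline was an unfinished reaction.
4. Compare both constructs at the same subsaturating dose. Adopt the spacer if R is uniformly near zero and calibrated whole-cell intensities show about one donor per acceptor.

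The spacer has support from only a few related reporters, so that last comparison matters for your membrane construct.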